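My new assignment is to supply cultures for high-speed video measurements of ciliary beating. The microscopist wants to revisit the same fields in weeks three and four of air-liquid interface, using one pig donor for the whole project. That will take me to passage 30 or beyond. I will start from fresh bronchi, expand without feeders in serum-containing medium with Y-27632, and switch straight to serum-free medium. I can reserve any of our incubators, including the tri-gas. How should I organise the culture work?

Working backwards, I need an attached, ciliated sheet well beyond two weeks. That is just what long expansion in room air can cost me. The flasks would give no warning, yet the monolayers could crumble before the first filming session. Turning down the oxygen then would be too late, and the inhibitor would not save them either.

So the cells go into 2% O₂ as soon as I isolate them, at 37 °C with 5% CO₂. I'll use cFAD plus 10 µM Y-27632 on collagen I at 10 µg/cm², and freeze a reserve early. The schedule can stand, because growth barely changes.

Differentiation happens at ambient oxygen. I must add 10 µM Y-27632 to that medium too, or gaps are likely to open in the fields we want to revisit.

Good p63 staining won't tell me that a batch is fit to film. I'll follow pilot inserts at the working passage for 21 days, checking resistance, detachment, cilia and mucins, and allowing for reduced mucin. My first job is to reserve the tri-gas for the entire expansion.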